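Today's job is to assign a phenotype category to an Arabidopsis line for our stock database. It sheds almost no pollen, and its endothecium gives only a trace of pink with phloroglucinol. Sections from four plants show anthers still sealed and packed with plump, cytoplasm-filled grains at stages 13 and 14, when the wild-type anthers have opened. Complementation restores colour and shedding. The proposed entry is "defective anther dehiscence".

The natural first move is to accept that the pollen is trapped, and here that is right. I would hesitate if the entry rested on colour and rescue alone, because barely stained anthers can keep their lignin, open on schedule and shed poorly through pollen abortion. But these sections already show full grains inside anthers that remain shut past the normal opening stage. That is direct evidence of failed release. I will enter "defective anther dehiscence", attach the section images and list reduced phloroglucinol staining as an accompanying trait.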